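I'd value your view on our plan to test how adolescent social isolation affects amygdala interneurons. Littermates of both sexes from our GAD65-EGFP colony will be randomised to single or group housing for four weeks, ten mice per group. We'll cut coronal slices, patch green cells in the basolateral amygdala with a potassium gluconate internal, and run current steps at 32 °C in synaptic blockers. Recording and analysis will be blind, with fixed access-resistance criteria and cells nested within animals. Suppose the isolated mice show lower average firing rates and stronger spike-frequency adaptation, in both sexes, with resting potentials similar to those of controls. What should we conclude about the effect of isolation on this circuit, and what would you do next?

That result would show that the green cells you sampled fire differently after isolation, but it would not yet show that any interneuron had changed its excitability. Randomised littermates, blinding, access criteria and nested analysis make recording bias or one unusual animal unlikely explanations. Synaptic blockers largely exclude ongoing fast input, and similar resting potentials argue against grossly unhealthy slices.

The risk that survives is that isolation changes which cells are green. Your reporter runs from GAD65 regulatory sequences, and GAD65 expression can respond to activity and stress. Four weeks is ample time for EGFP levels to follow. That worry leads to a more basic one: has the label been shown to be specific in this region, even in control mice? Nobody could deduce the answer from the promoter. Experimental evidence on the line indicates that it also marks principal neurons in the basolateral amygdala, perhaps a third of the green cells, though that estimate is thinly supported. Slow, adapting firing is typical of those neurons. Your averages could therefore move because isolation altered them, or because more were patched, while interneurons stayed the same. Firing cannot settle identity, since some CCK interneurons behave similarly.

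The result would thus describe green cells without establishing any effect on interneurons. Next, count green cells and their overlap with CaMKII in several mice from each group, which tests both specificity and any shift in labelling. Add biocytin to the internal, and identify each recorded cell by its spines and by CaMKII and VGAT staining. Analyse principal, inhibitory and unresolved cells separately, pursuing an interneuron mechanism only if confirmed interneurons still differ.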